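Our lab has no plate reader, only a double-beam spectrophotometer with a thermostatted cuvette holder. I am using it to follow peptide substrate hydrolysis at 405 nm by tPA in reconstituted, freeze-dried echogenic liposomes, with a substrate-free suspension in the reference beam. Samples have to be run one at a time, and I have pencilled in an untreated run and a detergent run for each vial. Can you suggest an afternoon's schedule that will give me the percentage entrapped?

Schedule four runs per vial. Your pair could miss entrapped tPA, which can hydrolyze small substrates without being released, whatever instrument records the color.

1. Make equal-volume mixtures containing liposomes with buffer (A), PAI-1 (B), Triton (C), or both (D). Give 0.5% Triton five minutes at room temperature, then give active PAI-1, at two to four times the molar tPA concentration, another five. Stagger the starts to keep the timing equal.
2. Dilute 40-fold in buffer with 1 mg/mL BSA, and further until rate tracks concentration. Mix equally with 2 mM substrate and record the initial slope against a matching reference.
3. Calculate entrapment as **100 × B/A**. A rising trace in B is expected, because the inhibitor cannot reach sheltered enzyme. D should be nearly flat, and 100 × D/C gives the background.
4. Confirm that more PAI-1 leaves B unchanged, and put free tPA through all four treatments to verify inhibition and measure Triton's effect.

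These liposomes do not behave alike in everyone's hands. Divide C by the factor by which Triton changes free tPA activity. If this adjusted C is clearly above A, use it in 100 × [1 − (A − B)/C] instead.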